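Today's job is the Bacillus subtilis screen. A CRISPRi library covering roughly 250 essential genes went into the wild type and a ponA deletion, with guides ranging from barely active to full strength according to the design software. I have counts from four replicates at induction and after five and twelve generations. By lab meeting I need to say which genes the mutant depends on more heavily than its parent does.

The natural first move is to fit curves and sort by the area between them. That suits gradual responses, but consider a gene that weak guides already deplete heavily in the wild type. If the deletion makes it more sensitive, both curves still lie on the floor over most of the range. A gap of 1 across a tenth of that range averages just 0.1. So I must also compare the curves at zero strength.

1. I will calculate log2 fold changes against non-targeting guides at twelve generations in both strains, and scale strength s from 0 to 1.

2. For each gene and strain I will fit f(s) = B/(1 + exp(−H(s − M))), with plateau B, steepness H and midpoint M. The weakest guides can still repress, so M may go negative and f(0) stays free. Flat, deeply depleted curves stay in.

3. Every gene gets an area score, the mean of f_mutant(s) − f_wildtype(s), and a weak-end score, f_mutant(0) − f_wildtype(0). Where no guides lie near zero, I will use the weakest strength covered in both strains. Negative means the mutant pays more.

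4. A paired bootstrap including replicate variation will give 95% intervals. Either interval excluding zero makes a candidate, and my false discovery adjustment will span both sets of tests.

5. I will report the union, noting direction and detecting score. Weak-end hits face no area cutoff, which would discard the very genes I am trying to recover.

6. I will plot each measure strain against strain. If the cloud leaves the diagonal, I will judge hits against that trend, remembering that detrending can erase real shared effects.

7. One mispredicted guide can move an intercept, so I want several agreeing weak guides with detectable counts. Genes saturated throughout in both strains go back to the five-generation samples or remain unresolved.

I cannot predict the gain, since the evidence for it is limited. I will retest key hits with weak, strong and non-targeting guides, expecting the weak one to separate the strains and the strong one to impair both.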